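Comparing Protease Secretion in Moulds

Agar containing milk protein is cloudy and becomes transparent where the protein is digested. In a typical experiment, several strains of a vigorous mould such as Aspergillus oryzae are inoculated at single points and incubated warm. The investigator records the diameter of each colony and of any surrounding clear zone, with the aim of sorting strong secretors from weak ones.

For rapid spreaders, growth and halo development need separate stages. In the incubator, mycelium can cover agar as quickly as it clears, making a good producer look negative. Younger plates may offer little to measure because enzyme is still scarce. Refrigeration, however, essentially arrests the colony while existing enzyme continues to work slowly outward.

Inoculate replicate plates of uniform depth and nitrogen source with about 1,000 conidia each. **Grow for 3 days at 30 °C, mark the margins, and hold for 7 days at 4 °C**, guarding against drying. Report the colony diameter C, the clearing diameter H, and the halo width, (H − C)/2. Casein plates are flooded with 0.4 M trichloroacetic acid just before reading.

Use one schedule throughout, shortening growth for all strains if free agar runs short. The hold is unnecessary when halos are already wide, and unsuitable when colonies pass their marks in the cold. Its timing has not been optimized, nor its resolution established, so important differences require confirmation in culture supernatants.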